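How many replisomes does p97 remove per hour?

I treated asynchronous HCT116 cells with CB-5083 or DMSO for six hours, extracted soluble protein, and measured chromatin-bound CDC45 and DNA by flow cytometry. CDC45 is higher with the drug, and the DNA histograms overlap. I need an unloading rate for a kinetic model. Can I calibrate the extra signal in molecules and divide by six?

Best answer: A DNA histogram reflects the relative lengths of the phases, so it stays the same when they all slow together. Six hours of p97 inhibition appears to do this, almost to a standstill. Your division assumes that forks kept terminating normally, but stalled forks hold CDC45 too.

Test for movement before fitting anything. Give parallel dishes 10 µM EdU for 20–30 minutes, harvest one, then wash the rest and add drug or DMSO. Collect at three hours, six hours, and when controls finish S phase. For undivided EdU-positive cells, calculate (mean DNA signal − G1 peak)/(G2 peak − G1 peak). In DMSO, this should climb from about 0.5 towards 1. Measure synthesis with a final EdU pulse in separate dishes.

If treated cells keep pace and synthesise normally, excess CDC45 in G2 supports failed unloading. If they lag, the excess may mix stalled and terminated replisomes, and it cannot supply your rate. In that case, try depleting LRR1 or UBXN7 to isolate retention, checking that EdU incorporation stays normal.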